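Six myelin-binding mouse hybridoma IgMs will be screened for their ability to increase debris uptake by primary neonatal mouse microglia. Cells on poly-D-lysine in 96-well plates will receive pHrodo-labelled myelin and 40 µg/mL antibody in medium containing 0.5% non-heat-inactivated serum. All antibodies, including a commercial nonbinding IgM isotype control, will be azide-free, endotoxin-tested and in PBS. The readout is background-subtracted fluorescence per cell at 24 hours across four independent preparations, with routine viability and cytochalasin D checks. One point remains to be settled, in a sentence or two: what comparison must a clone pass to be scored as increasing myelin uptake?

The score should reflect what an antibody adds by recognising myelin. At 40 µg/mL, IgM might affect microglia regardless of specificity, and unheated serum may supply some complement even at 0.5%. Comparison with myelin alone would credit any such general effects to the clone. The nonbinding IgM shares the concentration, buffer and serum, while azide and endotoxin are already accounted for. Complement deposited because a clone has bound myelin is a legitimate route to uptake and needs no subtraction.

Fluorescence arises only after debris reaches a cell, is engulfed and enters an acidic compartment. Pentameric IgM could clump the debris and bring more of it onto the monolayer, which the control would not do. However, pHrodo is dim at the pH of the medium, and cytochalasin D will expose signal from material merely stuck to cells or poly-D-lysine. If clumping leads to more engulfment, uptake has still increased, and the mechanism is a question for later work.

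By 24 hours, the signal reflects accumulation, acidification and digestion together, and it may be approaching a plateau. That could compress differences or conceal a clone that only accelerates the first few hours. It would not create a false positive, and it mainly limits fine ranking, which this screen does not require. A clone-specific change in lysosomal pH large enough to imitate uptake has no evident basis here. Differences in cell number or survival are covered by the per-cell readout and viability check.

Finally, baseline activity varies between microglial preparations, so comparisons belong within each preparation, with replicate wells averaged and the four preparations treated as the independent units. Which wells actually measure that baseline? If IgM might affect microglia regardless of specificity, the isotype wells cannot be assumed to do so, and the effect could be inhibitory. A clone that left uptake exactly where it was would then beat the control and be scored as a hit. Because all six share that control, the whole screen could be misread together. The planned checks would not expose this, since living cells can simply eat less, and cytochalasin D blocks basal and stimulated engulfment alike.

Suppression by this particular product is only a risk, but measuring it takes just a few wells per plate with cells, myelin and PBS alone, against which the isotype can be compared. A clone is scored as increasing uptake when its fluorescence per cell significantly exceeds this vehicle control, paired by preparation and adjusted for six comparisons. Exceeding the nonbinding IgM as well is required to call the increase specific.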